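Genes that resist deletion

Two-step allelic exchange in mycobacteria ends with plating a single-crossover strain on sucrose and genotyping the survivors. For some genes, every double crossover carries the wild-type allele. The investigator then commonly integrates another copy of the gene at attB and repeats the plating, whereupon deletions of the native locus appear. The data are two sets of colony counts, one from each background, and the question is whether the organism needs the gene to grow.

The customary analysis applies Fisher's exact test and declares the gene essential, but that test shows only that recovery differs. To be recovered, a mutant must arise, compete with wild-type siblings and survive sucrose. An extra copy could help at these stages yet be unnecessary for ordinary growth. Viable nulls have been missed this way, although how often is unknown.

Test viability by replacing the extra copy. Transform the confirmed deletion strain with an empty attB vector bearing a different resistance marker and, in parallel, with an equal amount of that vector carrying the gene. Select only for the incoming marker under the conditions of interest, allowing time for slow growers. Identify colonies that have lost the resident marker, and confirm by PCR and Southern blot that candidate nulls have no intact copy. Then compare verified swaps per microgram of DNA.

Similar yields mean that the gene is dispensable, and the null is now in hand. Swaps with only the gene-carrying vector support essentiality. If neither vector works, the test is uninformative and regulated depletion is needed.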